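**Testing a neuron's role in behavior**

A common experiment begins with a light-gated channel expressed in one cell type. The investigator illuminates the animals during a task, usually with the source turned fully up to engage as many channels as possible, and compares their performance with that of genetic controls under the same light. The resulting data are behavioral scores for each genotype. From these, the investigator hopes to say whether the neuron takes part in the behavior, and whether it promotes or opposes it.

A quick reading may dismiss a neuron that contributes, or give it the wrong sign. Phenotypes produced by weak illumination can disappear under strong illumination, and activation effects can reverse. Channel biophysics, circuit feedback and responses to light itself are possible causes. The evidence is narrow, and bright light works well for some neurons, so each driver and opsin must be checked separately.

Test at least three widely separated doses, with genetic controls at every one. A useful first series is 1, 5, 20 and 100 percent of maximum. Measure irradiance at the animal, hold timing constant, and illuminate only the event of interest. Express each effect as the experimental mean minus the matching control mean, with a confidence interval. Correct for multiple comparisons and test the genotype-by-dose interaction. Confirm that the animals move normally, and reproduce any effect in a fresh cohort.

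All doses belong in the report. A null at maximum alone leaves the question open, whatever the sample size. Calling a neuron unnecessary requires verified inhibition and negligible effects over the entire series.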